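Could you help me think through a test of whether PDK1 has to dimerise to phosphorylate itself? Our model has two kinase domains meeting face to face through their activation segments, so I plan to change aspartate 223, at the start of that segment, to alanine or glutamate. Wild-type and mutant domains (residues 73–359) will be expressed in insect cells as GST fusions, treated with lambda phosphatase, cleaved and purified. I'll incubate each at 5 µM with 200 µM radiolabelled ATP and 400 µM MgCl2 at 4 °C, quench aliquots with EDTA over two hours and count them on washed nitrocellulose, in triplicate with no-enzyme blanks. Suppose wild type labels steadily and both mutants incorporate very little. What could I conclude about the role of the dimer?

Consider what each mutant molecule meets when you add ATP. It may be folded, bind nucleotide and dock against a partner normally, but it then needs Asp223 to transfer the phosphate. The activation segment begins with the DFG motif, and this is its aspartate, which coordinates the catalytic magnesium. Alanine removes that ligand, and glutamate misplaces it. Both mutants will probably spend the two hours essentially inactive, paired or not. That loss is ample to explain your whole result, and a normal melting curve would not exclude it. The cold and modest magnesium are lesser concerns, since wild type labels under the same conditions.

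You could therefore conclude that autophosphorylation needs Asp223, but nothing about the dimer. Instead, mutate exposed residues in your modelled interface away from the catalytic machinery, for example on helix αG. Confirm that these mutants associate less well but still phosphorylate a peptide substrate, comparing them with wild type at matched Ser241 phosphorylation. Losing autophosphorylation while retaining peptide activity would support your model. Keep D223A as a kinase-dead substrate: if wild type labels a version distinguishable by size, the reaction can occur in trans.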